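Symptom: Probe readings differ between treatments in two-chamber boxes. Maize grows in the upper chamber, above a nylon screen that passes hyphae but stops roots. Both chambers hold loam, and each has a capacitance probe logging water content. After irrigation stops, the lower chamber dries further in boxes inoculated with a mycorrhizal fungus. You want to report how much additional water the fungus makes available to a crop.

Possible cause: Drying loam can lose hydraulic contact with the screen, however firmly it was packed. This strands water in controls. Hyphae may merely restore flow that continuous soil would allow, so subtracting the probe traces can exaggerate their benefit.

Test: Pack replicate 5 cm cores of fungus-free loam at the boxes' bulk density, half with screen across the middle. Saturate them, fit tensiometers 1.25 cm above and below the middle, and let the tops evaporate. Log potentials and weigh twice daily. A larger potential difference with screen at similar evaporation reveals a barrier.

Remedy:

1. Convert each upper probe reading to potential using the loam's retention curve.
2. At that upper potential, look up the lower potential in screened and unscreened cores, flagging anything beyond tensiometer range.
3. Convert both to water contents and compare them with the lower probe, allowing for replicate scatter, distance and drying rate.

Controls should match the screened prediction. Only drying beyond the unscreened prediction suggests additional water for a crop.

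The supporting evidence covers few soils. If your screen has no effect throughout your drying range, skip the correction.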